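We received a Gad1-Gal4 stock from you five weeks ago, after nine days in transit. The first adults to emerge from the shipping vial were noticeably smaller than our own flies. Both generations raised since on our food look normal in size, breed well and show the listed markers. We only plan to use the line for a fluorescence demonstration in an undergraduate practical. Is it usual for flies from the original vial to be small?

Yes, that's quite usual. Those first adults spent their larval life in transit, where crowding, deteriorating food and temperature swings can all limit growth. Adult size is fixed by the end of larval feeding, so they stay small however well they eat afterwards. Two normal, fertile generations with the right markers show that the stock is fine to use.

For the practical, cross Gad1-Gal4 males to virgins carrying a bright reporter such as UAS-mCD8::GFP, unless your stock already includes one. At 25°C, allow five to six days for wandering larvae or about twelve for adults. Try one cross early on the classroom microscope, looking for signal in the brain and ventral nerve cord. If either parent carries a balancer, pick out fluorescent offspring beforehand.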